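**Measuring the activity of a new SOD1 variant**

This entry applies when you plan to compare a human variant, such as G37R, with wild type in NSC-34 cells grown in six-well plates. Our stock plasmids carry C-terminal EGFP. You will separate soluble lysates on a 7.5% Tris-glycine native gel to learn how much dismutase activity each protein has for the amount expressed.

1. **Make tdTomato fusions of both proteins.** The stock EGFP fusion travels too near mouse SOD1 for accurate measurement, so host clearing can enter your result even when the fluorescent band looks clean. Fusions with tdTomato give activity bands you can quantify separately. We rely here on hands-on use, which has not ranked the tags for accuracy or ruled out tag effects on activity and dimerization.
2. **Leave one well untransfected.** Its lysate marks the mouse band.
3. **Cast 4.5% stacking and 7.5% resolving layers, both at pH 8.8.** Band positions depend on gel conditions.
4. **Run for 30 minutes at 60 V, then 150 minutes at 125 V, at 4°C.** Cooling protects the native proteins.
5. **Scan fluorescence before staining the same gel for activity.** Both readings then describe the same material.
6. **Divide fusion clearing by the matching fluorescence, avoiding the mouse band.** This adjusts for expression without including host enzyme.
7. **Use the EGFP stocks for imaging and denaturing anti-GFP blots.** Neither detects mouse SOD1, so keep those protocols as they are.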